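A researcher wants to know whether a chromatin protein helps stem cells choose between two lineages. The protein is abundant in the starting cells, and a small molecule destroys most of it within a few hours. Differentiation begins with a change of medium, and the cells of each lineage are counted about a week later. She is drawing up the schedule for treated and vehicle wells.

Final fate counts reflect the chromatin cells had while choosing. Suppose protein removal takes time d and its chromatin effects persist for a further time c. Dosing at time s removes function at s + d + c. To precede a cue at time zero, s must be earlier than −(d + c). Fast degradation shrinks only d, so dosing with the cue risks a false negative.

Because c is unknown, try 24 hours of pretreatment, confirm loss before induction, and keep dosing. Then locate the sensitive window by varying starts with the end fixed and, separately, washouts with pretreatment fixed.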